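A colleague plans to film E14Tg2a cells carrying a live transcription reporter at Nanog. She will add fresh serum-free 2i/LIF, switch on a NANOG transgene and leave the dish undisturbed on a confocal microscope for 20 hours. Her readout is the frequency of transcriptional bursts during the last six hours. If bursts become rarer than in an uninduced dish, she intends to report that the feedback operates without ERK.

The medium needs changing before this movie can answer her question. Fresh 2i makes phosphorylated ERK undetectable for about four hours, but the signal gradually returns after about eight. Her entire scoring window falls after that point, so fewer bursts would not establish that ERK is dispensable. The distinction matters for this very feedback: NANOG represses its gene in 2i, yet fails to do so in serum/LIF containing only the MEK inhibitor PD0325901, where suppression lasts through 24 hours.

She should grow cells for two or more passages in serum/LIF with or without 1 µM PD0325901. Each medium needs its own induced and uninduced dishes, since baseline expression differs.

Experience with these media varies among laboratories, so she should also lyse sister dishes, including some in 2i, at 2 and 20 hours and blot phosphorylated and total ERK together. An independence claim requires both continued repression and suppression lasting to the final frame.

I recommend running that blot first, then using the microscope time for the four serum/LIF dishes.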